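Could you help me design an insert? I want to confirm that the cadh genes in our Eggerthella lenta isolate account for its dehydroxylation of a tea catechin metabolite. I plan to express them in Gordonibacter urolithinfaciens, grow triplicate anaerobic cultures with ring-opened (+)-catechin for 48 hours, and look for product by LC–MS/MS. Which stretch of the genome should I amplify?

Most people would start with cadhABC and cadR, but that insert is inactive in your host, which cannot stand in for the enzyme's accessory genes.

Follow the tandem dehydroxylase array to its end and amplify the complete shared accessory set there too, regardless of annotation. These genes are expressed constitutively, so a list of substrate-induced genes would miss them. Adding them gives activity in G. urolithinfaciens.

Assemble cadhABC, cadR and that full set as your first construct, then measure product in your triplicates beside the donor isolate and an empty-vector strain.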